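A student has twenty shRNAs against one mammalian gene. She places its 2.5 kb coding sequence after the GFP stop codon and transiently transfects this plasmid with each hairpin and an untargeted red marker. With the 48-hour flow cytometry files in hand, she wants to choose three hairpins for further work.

**1. Does sharing one reporter make her ranking fair?**

No. An insert this long can understate knockdown, and sites far from GFP tend to look weaker. She could discard a good hairpin because of where it binds.

**2. What should she do instead?**

She should divide the target into native fragments of about 400–650 bp, overlapping at a shared site where possible. Each goes separately, in sense orientation, directly after GFP's stop codon. She then tests each hairpin on its own fragment, with empty-vector and non-targeting controls for every reporter.

Each colour's index is percent positive cells times their geometric mean fluorescence. Percentage knockdown is 100 × [1 − (G/G₀)/(R/R₀)], where G and R are the green and red indices and zero marks that fragment's empty-vector control. Good candidates exceed about 75%, with R/R₀ near one.

**3. How can she check her choice?**

The size range rests on limited evidence, so she should plot knockdown against distance from GFP, retest weak distant sites closer in, and confirm finalists on the native transcript.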